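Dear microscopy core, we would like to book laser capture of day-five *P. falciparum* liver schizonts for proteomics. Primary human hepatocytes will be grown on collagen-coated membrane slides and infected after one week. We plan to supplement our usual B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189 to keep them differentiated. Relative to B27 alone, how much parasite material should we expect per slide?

Thank you for the details. Your forecast depends on a multi-drug formula whose credentials concern the surrounding cells, while the material you want is the organism within them. Such credentials don't translate into yield. Even knowing that some components favour the organism would not settle it, since their effects may change when they are applied together.

For capture, yield depends on how many schizonts we can find and how large each is. With this cocktail, expect no improvement in either, and probably a fall in both. We can't give a dependable figure for the loss, but you could spend longer at the instrument, collect less protein, and mistake undetected proteins for absent ones.

The five compounds preserve hepatocyte differentiation yet serve the parasite poorly, even though three are helpful when used alone. Why is still an open question, so we suggest picking one additive by its measured effect on schizonts. In serum-free Williams' E plus B27, try 0.5 µM IWP2 for larger targets and, on other slides, 5 µM DAPT for both number and size. Begin the day after plating, change the medium daily, and carry on after the three-hour inoculation. Include base-only slides from the same donor and sporozoite batch. Send us the day-five counts and HSP70-defined areas, and we will size the booking around whichever condition gives the most parasite area per slide.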